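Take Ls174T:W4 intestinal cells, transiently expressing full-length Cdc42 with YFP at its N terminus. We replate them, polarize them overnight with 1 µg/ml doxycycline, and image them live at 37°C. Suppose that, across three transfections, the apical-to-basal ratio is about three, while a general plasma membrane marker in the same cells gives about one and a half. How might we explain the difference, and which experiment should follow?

We would read this as roughly twofold apical enrichment of Cdc42, and follow it with photobleaching recovery measurements on both domains. Microvilli pack extra membrane into the brush border, which explains the marker's ratio of 1.5, but reaching three requires selective delivery or retention. Could the bulky YFP be misleading us? At the N terminus it leaves the C-terminal lipid anchor free, and a tag that blocked targeting or binding should flatten the distribution, whereas we see enrichment. Local activation and effector binding could instead hold Cdc42 in place. Slower apical recovery, or a larger immobile fraction, would support retention, while similar recovery would point us towards preferential delivery.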